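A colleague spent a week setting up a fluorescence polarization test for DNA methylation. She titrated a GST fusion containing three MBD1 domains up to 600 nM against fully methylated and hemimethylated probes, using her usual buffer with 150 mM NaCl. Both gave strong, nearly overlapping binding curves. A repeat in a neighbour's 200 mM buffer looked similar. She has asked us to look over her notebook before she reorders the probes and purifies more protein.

The order can wait, because good reagents can give these curves. Tandem MBD1 has essentially no methylation preference at physiological salt. Its additional domains probably tighten electrostatic binding to DNA regardless of methylation, and a move to 200 mM is too small to rule that out. Her protein range is also too short for the weaker binding expected at higher salt.

The most useful change is to try 400 mM NaCl together with 1.5 µM protein. The rest of the mixture should be 20 mM HEPES, pH 7.4, 0.5 mM EDTA, 0.5 mM DTT and 10–20 nM probe.

To tune it, she should first repeat both titrations at several salt levels from 150 to at least 400 mM, reaching several micromolar protein. Second, she should fit the two dissociation constants at each level and calculate r = Kweak/Ktight. The right salt gives a high ratio while letting the fully methylated probe approach saturation.

Third, she should fix the protein near √(Kweak × Ktight). Assuming simple binding and excess protein, the usable fraction of the polarization span is (√r − 1)/(√r + 1). That works out to roughly half for a tenfold preference and four fifths for a hundredfold preference. Fourth, she should read blends containing 0–100% fully methylated probe after 10–15 minutes and make sure they fall on a line.

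If she later measures DNMT1 activity, she should run the reaction without NaCl, which inhibits it, and then add an equal volume of 3 µM fusion in 800 mM NaCl. Any inhibitors need a counter-screen against an enzyme-free 1:1 mixture of substrate and product.

Success is not assured. The recipe derives from a single DNA sequence, findings in other laboratories are mixed, and competitor DNA has not been tested as an alternative. Her own salt series will show whether it applies.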